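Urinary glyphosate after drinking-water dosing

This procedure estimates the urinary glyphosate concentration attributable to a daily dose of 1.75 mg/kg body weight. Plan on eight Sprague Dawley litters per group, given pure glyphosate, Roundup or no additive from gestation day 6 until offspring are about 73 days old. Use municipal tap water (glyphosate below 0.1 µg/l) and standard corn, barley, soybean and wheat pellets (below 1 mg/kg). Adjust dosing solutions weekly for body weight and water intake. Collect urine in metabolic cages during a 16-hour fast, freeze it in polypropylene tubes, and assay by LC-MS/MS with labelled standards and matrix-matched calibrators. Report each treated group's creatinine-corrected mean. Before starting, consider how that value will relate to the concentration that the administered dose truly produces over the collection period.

Let's put the other glyphosate sources beside our dose, since both grain and tap water can carry residues. A rat this age eats roughly 80 g per kilogram daily, so feed at the stated limit supplies about 0.08 mg/kg, under 5% of 1.75 mg/kg. Water, at roughly 100 ml per kilogram, supplies at most about 0.00001 mg/kg. To blur our comparison, background would need to be several times that combined ceiling. We may detect glyphosate in controls, but they will show us how small the addition is.

Next we consider the fast. Rats drink less without food, and absorbed glyphosate clears over hours, so excretion may differ from that on a fed day. But our target is the concentration during this collection period, and any such change is part of what we are measuring. Creatinine correction largely handles changes in urine dilution.

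Could we lose analyte afterwards? Glyphosate can stick to glass, and urine can suppress its ionisation. We store it frozen in polypropylene, where it is stable, and use labelled standards with matrix-matched calibrators, so little bias should remain.

We should therefore expect each treated group's creatinine-corrected mean to be a fair estimate of what the administered dose produces over those 16 hours, with background adding a few percent at most. We can run the procedure as written, report the control mean alongside, and describe the result as a fasting collection.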